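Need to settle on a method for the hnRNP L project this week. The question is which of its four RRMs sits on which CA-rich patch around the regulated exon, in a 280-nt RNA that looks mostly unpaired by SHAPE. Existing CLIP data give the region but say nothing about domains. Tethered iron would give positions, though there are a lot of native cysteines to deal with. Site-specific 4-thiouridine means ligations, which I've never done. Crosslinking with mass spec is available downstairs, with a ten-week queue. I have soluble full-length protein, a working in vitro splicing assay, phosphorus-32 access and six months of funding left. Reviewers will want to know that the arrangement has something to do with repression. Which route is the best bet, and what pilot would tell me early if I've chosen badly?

I'd choose crosslinking with mass spec, which identifies domains without cysteine engineering or ligations. The risk is that short RNA adducts won't distinguish similar CA patches.

1. Book the queue now, and ask about an early pilot slot.
2. Within two weeks, crosslink at 254 nm to radiolabelled wild-type and individual patch-mutant RNAs, digest with RNase and run SDS-PAGE. Weak or patch-independent labelling is your warning to switch.
3. Submit wild-type and mutant complexes together, so lost crosslinks suggest domain assignments.
4. While waiting, test patch and RRM binding mutants for repression, using depleted extract with add-back.

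Your fallback is purchased 4-thiouridine oligos, splint ligation and protease sites between RRMs. That fixes the RNA position directly, making it better if patch mutations rearrange the complex.

If you do try tethered iron, pilot roughly tenfold excess conjugate with and without 9% nuclear extract plus ATP and creatine phosphate. Extract may give clearer cuts, probably because its proteins cover nonspecific sites.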